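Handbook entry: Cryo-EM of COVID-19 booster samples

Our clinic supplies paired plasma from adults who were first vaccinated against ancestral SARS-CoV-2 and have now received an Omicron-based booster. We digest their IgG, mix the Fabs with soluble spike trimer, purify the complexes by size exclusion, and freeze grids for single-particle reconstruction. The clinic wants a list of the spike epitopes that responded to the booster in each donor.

1. Prepare ancestral and booster spikes. Avidity lets the booster recall antibodies whose Fabs fall off it during purification but stay on ancestral spike.
2. Complex both bleeds with each spike separately, because mixed variants are hard to distinguish.
3. Freeze promptly with equal delays, since dissociation continues.
4. Combine sites that rose on either spike, judging each against its own baseline to exclude existing immunity.
5. Check ancestral-only sites by competition on paired plasma, because direct evidence for such misses is slim. Record unseen sites as undetected.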